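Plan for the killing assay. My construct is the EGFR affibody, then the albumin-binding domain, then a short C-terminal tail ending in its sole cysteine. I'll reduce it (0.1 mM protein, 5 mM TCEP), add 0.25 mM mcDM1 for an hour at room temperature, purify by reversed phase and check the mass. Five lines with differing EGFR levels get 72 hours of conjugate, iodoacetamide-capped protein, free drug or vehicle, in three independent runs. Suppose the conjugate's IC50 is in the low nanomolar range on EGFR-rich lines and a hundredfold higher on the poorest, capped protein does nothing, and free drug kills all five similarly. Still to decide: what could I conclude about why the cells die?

Following the drug from the start, its first diversion is TCEP, which reacts with maleimides and is in twentyfold excess over your mcDM1. It could consume much of the drug and leave considerable protein unconjugated, so desalt before coupling. This mainly threatens yield, because reversed phase should separate the conjugate from unmodified protein and small drug species, and your mass check confirms its identity. Carried-over free drug would also kill all five lines similarly, so it cannot explain a hundredfold spread.

Next, DM1 might obstruct binding, making the capped protein an imperfect match. However, the albumin-binding domain and tail separate it from the affibody. Obstruction would also weaken the conjugate, and low nanomolar, selective killing argues against any serious loss.

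You could reasonably conclude that the cells die from DM1 delivered through EGFR. The inactive capped protein argues against receptor blockade alone, and the uniform response to free drug argues against differences in intrinsic sensitivity. The likely route is endocytosis, lysosomal digestion and release of a cysteine-linker-DM1 species that disrupts microtubules, although this assay doesn't show those steps. Killing of the poorest line probably reflects nonspecific uptake. Rescue by excess capped protein would confirm receptor dependence directly.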